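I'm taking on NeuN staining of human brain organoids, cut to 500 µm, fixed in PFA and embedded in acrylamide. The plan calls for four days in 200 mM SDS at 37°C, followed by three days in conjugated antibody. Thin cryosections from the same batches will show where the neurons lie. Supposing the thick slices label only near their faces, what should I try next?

My reflex would be more clearing, but that extends an already long step without my knowing which side of its optimum I'm on. Once a process has done its useful work, extra time may mostly feed unwanted changes. DNA origami is like that: the structures can fold in hours, and days of further warmth mainly add aggregates, probably because finished pieces stick together.

My SDS bath could be that surplus incubation. If so, extending it would worsen the labeling, and I might discard a good antibody.

Brain sections this thick, treated this way, can stain best at one to two days and less deeply at three, probably owing to epitope damage. That isn't seen consistently across labs, and organoids may differ, so I need a direct test. I'll start with fresh slices from three batches and clear for one, two, three and four days. After an 18–24 hour stain, I'll image identically and compare brightness and half-maximum depth in regions where the cryosections show neurons. If over-clearing is responsible, a shorter time should improve the profile, and I'll adopt it regardless of transparency.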